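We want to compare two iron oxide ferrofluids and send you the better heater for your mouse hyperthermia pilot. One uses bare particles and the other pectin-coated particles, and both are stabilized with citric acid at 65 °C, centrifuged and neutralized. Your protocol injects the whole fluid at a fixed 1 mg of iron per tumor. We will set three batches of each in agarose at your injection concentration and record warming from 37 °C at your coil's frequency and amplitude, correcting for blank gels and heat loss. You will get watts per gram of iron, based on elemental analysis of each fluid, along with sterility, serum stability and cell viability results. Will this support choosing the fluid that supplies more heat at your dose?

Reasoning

Warm citric acid can dissolve some iron oxide, and a pectin coat may change how much is lost. The two fluids could therefore hold different shares of soluble iron citrate, which elemental analysis counts but which produces essentially no magnetic heat. That would distort a comparison of the particles themselves. Here, however, the whole fluid is injected and dosed by total iron. If a fifth of the iron were dissolved, both the measured watts per gram and the power from the injected milligram would fall by a fifth. The reported figure multiplied by 0.001 gram still gives the power per dose.

Particle mobility could also affect the ranking. In a free liquid, particles can generate heat by physically rotating, whereas tissue restricts that motion and leaves mainly the reversal of magnetization within each core. Agarose also restrains the particles and suppresses settling and convection, making it a reasonable stand-in for a fresh tumor deposit. Testing at the injection concentration captures concentration-dependent magnetic interactions, and the serum stability results would reveal a strong tendency to aggregate.

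Heating depends on field frequency and amplitude, so two fluids can swap places between instruments. Matching the pilot's coil settings removes that concern, and starting at 37 °C matches the temperature at which the particles will relax in the animal. Warming from the coil itself and cooling to the surroundings are covered by the blank gels and heat loss correction.

Finally, one unusually good preparation could make a formulation look better than it is. Three batches of each will show whether the gap is large relative to batch variation, and a gap too small to see would give little reason to prefer either on heating grounds.

The comparison is very likely to support the choice, because it measures the same material, on the same iron basis and in the same field as the pilot will use. It should go ahead as planned.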